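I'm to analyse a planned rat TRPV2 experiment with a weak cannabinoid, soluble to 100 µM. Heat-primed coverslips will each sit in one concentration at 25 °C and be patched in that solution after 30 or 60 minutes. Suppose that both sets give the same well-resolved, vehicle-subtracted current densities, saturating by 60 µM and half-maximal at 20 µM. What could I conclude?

A weak stimulus with a capped dose makes me ask whether the readings would be final, because values caught mid-rise fall short and warp a curve. Primed rat TRPV2 can have this trouble during applications lasting minutes at room temperature. That is why such series are run at 42 °C after one agonist-free ramp to about 60 °C.

The error requires a current that is still growing when read, however. In this supposed result, another half hour of exposure changes nothing at any concentration, so there is no unfinished rise to bias the fit.

I could fit the Hill equation as usual, with no warm recording, and report an apparent EC50 of 20 µM for primed channels under prolonged exposure at 25 °C.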